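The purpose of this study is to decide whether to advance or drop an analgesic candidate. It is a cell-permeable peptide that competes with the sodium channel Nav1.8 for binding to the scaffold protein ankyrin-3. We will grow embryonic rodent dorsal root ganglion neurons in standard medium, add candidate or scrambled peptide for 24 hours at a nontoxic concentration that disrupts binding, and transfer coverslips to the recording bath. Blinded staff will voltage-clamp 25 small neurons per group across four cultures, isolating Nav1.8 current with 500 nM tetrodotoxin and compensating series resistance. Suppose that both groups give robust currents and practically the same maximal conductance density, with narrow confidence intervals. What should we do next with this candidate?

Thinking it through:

Equal conductance density would show that treatment left the amount of functional channel at the cell body essentially unchanged under these conditions. Narrow intervals and blinding make a large missed difference unlikely, and series resistance compensation limits clamp error. Other tetrodotoxin-resistant channels can contribute in embryonic neurons, but Nav1.9 is kinetically distinct, and contamination is unlikely to conceal a major loss from a robust Nav1.8 current.

The peptide may begin to leave the cells once coverslips enter the bath. If its action were to remove channels from the membrane over 24 hours, replacement would probably be too slow to erase the effect before recording. A reversible effect on gating could be lost, though, and maximal conductance would be insensitive to it anyway.

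More important is where a displaced channel goes. Ankyrin-3 anchors membrane proteins to the cytoskeleton, so breaking the interaction need not close or destroy Nav1.8. Channels could simply disperse from axonal sites while remaining functional. Voltage clamp at the soma samples distant axons poorly, yet pain signals start at terminals and travel along axons. Local channel density could fall enough to impair firing with no change in the measured value.

The cells also carry the conditions of their culture into the assay. Embryonic neurons in standard medium have not undergone the injury or inflammation that an analgesic would treat. Inflammatory mediators increase Nav1.8 activity and delivery to the membrane, and a scaffold could be needed to retain those additional channels while being dispensable at rest. Even with binding disrupted, this experiment would not test that possibility.

The candidate should be kept for one decisive functional test. Compare it with scrambled peptide in adult sensory neurons sensitised with inflammatory mediators, measuring firing evoked from their axons and keeping peptide present throughout. Advance it if firing is clearly reduced, and drop it if that result is also convincingly null. Efficacy remains uncertain, but the risk of discarding a useful compound on somatic conductance alone is substantial.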